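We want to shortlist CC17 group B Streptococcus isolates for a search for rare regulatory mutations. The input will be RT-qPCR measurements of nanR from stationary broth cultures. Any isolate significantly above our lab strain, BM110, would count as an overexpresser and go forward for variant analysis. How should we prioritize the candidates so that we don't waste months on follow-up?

Your cutoff rests on BM110, whose nanR level is unusually low for CC17, so ordinary isolates would crowd the shortlist. Around nine tenths of the lineage has SagCOH1II, a restriction-modification system that impedes transformation and boosts nanR mRNA by methylation. BM110 doesn't, and exceeding it requires no rare mutation.

First establish each isolate's carriage by PCR or assembly search, with COH1 as the positive control. Include COH1 in the expression runs as your calibrator. Then give priority to isolates that stand out from others with the same carriage status.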